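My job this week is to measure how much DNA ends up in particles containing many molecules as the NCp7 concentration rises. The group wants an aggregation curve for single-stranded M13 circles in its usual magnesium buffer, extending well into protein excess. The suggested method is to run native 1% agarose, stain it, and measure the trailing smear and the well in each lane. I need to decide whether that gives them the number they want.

Slow material would be the wrong thing to count if the question were binding. On long, dilute circles with magnesium, individual NCp7 complexes are compact and run in front of free DNA, so a search behind it misses them.

But I have been asked for aggregation. Particles holding many DNA molecules crawl through agarose or never enter it, which makes the smear and the well exactly the signals I need.

I will give all tubes the same incubation time and temperature, because aggregates build up over time, and include DNA without protein to set the baseline. I will avoid a clearing spin before loading, since that could remove what I want to measure, and keep the wells in the image. After subtracting background, I will divide smear plus well signal by the signal in the whole lane. Discrete bands of single circles belong in that total wherever they run.

The suggested method stands. I will plot that fraction against protein per nucleotide as our aggregation index.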